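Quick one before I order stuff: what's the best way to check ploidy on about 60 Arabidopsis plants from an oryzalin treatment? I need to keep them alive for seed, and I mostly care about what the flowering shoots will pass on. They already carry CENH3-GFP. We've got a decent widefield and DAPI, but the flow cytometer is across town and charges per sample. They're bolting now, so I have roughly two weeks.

Count CENH3-GFP dots in late uninucleate microspores on your widefield. They report directly on the cell layer that makes gametes, whereas leaf flow cytometry can mislead because oryzalin-treated plants are often chimeric.

1. Tag each shoot you want seed from, and include an untreated diploid for comparison.

2. Prescreen by dabbing an open flower onto a slide and measuring about 30 pollen grains, always in the same mountant. Tetraploid shoots give grains roughly 20 to 30% wider.

3. On promising shoots, squash anthers from a few bud sizes in 7 to 10% sucrose. Use a 60x or 100x oil lens and z-steps of about 0.4 µm.

4. Score 15 to 20 enlarged, vacuolate spores with one nucleus per shoot, checking the stage with DAPI if needed. Younger spores can carry a green autofluorescent dot that mimics a centromere, and a WOX2-driven marker won't be visible in them yet. This may vary between labs, so first check a bud series from your diploid and a nontransgenic plant. Diploid shoots give five dots, and tetraploid shoots give ten, sometimes seen as eight or nine through overlap. A mixture of fives and tens suggests a sectored shoot.

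5. Harvest each tagged shoot separately, and confirm ploidy in a few offspring, since some may be aneuploid.

At ten plants a day, you'll finish in time with little to order. If your marker isn't visible in microspores, as is likely with a 35S promoter, select on pollen size and send only the best lines' offspring for flow cytometry. Keep the plants with poor seed set for now, as newly doubled shoots are often less fertile.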